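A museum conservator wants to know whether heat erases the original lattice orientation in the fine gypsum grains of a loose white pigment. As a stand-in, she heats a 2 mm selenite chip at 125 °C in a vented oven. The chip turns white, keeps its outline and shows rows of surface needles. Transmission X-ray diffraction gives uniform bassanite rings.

Bassanite's orientation depends on how large the gypsum was when heated.

**Why does the chip give rings?** Its interior apparently traps water despite ventilation, so gypsum dissolves and bassanite precipitates randomly. The needles reflect only the surface.

**Does the chip represent the pigment?** It does not, because micrometre grains release water readily and can keep their orientation.

**What should she measure?** She should heat micrometre grains uncovered at 130 °C for an hour, then record brief electron diffraction patterns from several. Single-crystal bassanite spots from porous, originally single grains support inherited orientation.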